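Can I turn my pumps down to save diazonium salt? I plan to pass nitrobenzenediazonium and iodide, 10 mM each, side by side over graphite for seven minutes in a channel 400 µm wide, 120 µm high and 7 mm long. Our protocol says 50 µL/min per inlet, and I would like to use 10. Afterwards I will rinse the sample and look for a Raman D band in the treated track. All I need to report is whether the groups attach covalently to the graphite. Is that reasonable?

Yes, that will work. Lowering the flow causes trouble when someone wants a thick film from a short run. Over several minutes, 10 µL/min gives only a monolayer, about half the mid-channel thickness obtained at 50. The Raman D/G ratio would not reveal that loss, since it stays nearly constant where thickness varies.

You are asking only about covalent attachment, though, and a monolayer is enough for that. The D band appears when bonding converts carbon atoms in the graphite lattice from sp2 to sp3, so it reports the very thing you want to know.

Take spectra of the clean graphite beforehand, keeping away from step edges, which give a D signal of their own. After grafting and rinsing, use the same settings at several spots within the track and look for a band near 1350 cm⁻¹ that has clearly grown above that background. Go ahead at 10 µL/min per inlet, which cuts your diazonium solution from 350 to 70 µL per sample.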